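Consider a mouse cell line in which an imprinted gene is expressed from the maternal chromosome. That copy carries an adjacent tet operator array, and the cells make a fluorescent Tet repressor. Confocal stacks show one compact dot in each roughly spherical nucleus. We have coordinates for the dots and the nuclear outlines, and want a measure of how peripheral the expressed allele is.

Most people would take the dot as the allele's position, and its origin justifies that. A dot forms wherever the label's target is concentrated. If the target is RNA, it can accumulate away from the gene and needs checking by DNA FISH. This repressor binds DNA beside the maternal gene, so the dot necessarily accompanies that allele. Subtract the nuclear centre's coordinates from the dot's, in micrometres, to obtain r = √(Δx² + Δy² + Δz²). Dividing by the nuclear radius gives a position running from 0 at the centre to 1 at the edge.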